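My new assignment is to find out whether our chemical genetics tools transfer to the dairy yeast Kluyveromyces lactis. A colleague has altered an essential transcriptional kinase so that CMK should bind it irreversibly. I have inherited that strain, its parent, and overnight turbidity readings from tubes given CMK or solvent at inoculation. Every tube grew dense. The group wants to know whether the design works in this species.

Overnight turbidity could hide temporary inhibition. In Saccharomyces, recovery in broth can begin within about one division, although drug plates stop growth for days. I will therefore spot matched threefold dilutions of both strains, down to isolated colonies, on 10 µM CMK agar and DMSO agar. Success means that only the mutant falters, and only on CMK. For broth work, I will blot substrate phosphorylation before and 15 minutes after dosing, or try redosing every 20–30 minutes. Findings vary among labs and this species may differ, so I will check both formats.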